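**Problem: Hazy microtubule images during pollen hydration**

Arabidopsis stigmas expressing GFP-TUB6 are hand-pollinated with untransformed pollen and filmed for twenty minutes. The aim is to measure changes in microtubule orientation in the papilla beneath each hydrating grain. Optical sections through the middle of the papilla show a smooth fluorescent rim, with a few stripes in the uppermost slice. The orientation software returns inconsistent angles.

**Solution:** Refocus on the papilla cortex and keep your marker. Collect closely spaced sections beneath the contact site, project them and measure orientation as usual.

Haze would implicate the marker inside Arabidopsis pollen grains, where tagged tubulins stay largely diffuse and EB1 fusions also fail. That calls for a moderately expressed, LAT52-driven, N-terminally tagged MAP4 microtubule-binding domain. Your signal comes from papillae, which are somatic cells where tagged tubulin works. Experience with markers varies between labs, so confirm clear cortical filaments in an unpollinated stigma first.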